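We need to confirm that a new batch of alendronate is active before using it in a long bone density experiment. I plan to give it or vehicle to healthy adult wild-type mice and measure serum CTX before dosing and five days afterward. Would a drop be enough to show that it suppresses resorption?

Yes. CTX can overstate osteoclast function in dense-boned mutants that still have osteoclasts, but you are treating normal mice for only five days. Their bone surface will barely change, and any rise in PTH would work against a drop.

Randomize the mice, take both bleeds at the same hour after the same fast, and assay each animal's samples in duplicate on one plate. Compare the change from baseline between drug and vehicle. If CTX falls clearly further with alendronate, conclude that resorption is reduced and use the batch.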